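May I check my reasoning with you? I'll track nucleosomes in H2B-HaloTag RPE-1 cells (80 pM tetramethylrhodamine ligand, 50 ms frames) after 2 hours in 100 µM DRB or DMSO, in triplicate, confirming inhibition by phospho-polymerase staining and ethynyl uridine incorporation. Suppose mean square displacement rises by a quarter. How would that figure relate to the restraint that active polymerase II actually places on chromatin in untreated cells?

Your staining and ethynyl uridine controls establish that transcription stopped, but they cannot show why the nucleosomes then moved more. If the conclusion turned out wrong, the unseen step would be the assumption that DRB removed polymerase's restraint while leaving the surrounding medium much the same.

Could lost RNA synthesis reduce crowding or shift free magnesium enough to explain the result? In a simple viscous picture, you would need at least a one-fifth drop in effective viscosity, or else a magnesium change large enough to alter chromatin compaction. Two hours of DRB depletes nascent and short-lived transcripts, but these are a small part of nuclear mass beside protein, DNA and stable RNA. Free magnesium is buffered by millimolar ATP and by ribosomes, and it exchanges with the cytoplasm through nuclear pores. Any magnesium released from lost RNA would also tend to compact chromatin, working against your increase. A bulk change of the required size is therefore unlikely. Local loss of nascent RNA tethers may contribute, but those are part of how a transcribing polymerase holds chromatin.

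The other question is how completely the restraint is removed. DRB blocks release from promoter-proximal pausing, and polymerases already elongating run off. At roughly 2–4 kb per minute, two hours clears all but the longest genes. Paused polymerase can remain bound, however, so any restraint it provides is largely missed. This limits the scope of the figure without undermining it.

I would take your result as a reasonable, perhaps slightly conservative, estimate of the net restraint from active polymerase II transcription. A 25% rise means that untreated nucleosomes have about 20% lower mean square displacement than they would without elongation, at the lag time measured. Subtract the localisation-error offset before quoting it, and describe it as an average over the tracked nucleosomes, since restraint near active genes could be considerably stronger.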